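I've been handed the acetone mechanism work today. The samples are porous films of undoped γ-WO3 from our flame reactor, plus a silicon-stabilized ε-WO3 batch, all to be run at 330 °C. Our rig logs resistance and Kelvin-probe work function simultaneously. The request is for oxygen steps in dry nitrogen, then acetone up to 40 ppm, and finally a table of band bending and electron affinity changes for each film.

The table depends on oxygen changing only the band bending, and I can't assume that for the γ films. Their resistance and work function can be related non-monotonically even in dry gas. Molecular oxygen might shift the dipoles without a matching resistance change. The evidence is slim, so I need to see what our own films do.

I'll start with SnO2. It should show classical band bending, which will tell me whether the rig is sound.

Next I'll take each WO3 composition through 0, 1, 2, 5, 10 and 20% oxygen and back down, plotting R and φ individually against concentration. A pass means that both rise reversibly and ln R is linear in φ. The ε batch may pass, but I can't lend its slope to the γ films. A failed series goes into the report unfitted, since selecting a straight-looking stretch could decide even the sign of my answer.

Then I'll dose 0.1–40 ppm acetone in dry air with oxygen held steady. Each film gets its own fit to ln(R/R_air) = Δφ/(mkT). With kT at 52 meV, a resistance decade corresponds to 120m meV. This can be a good line even after a failed oxygen run, and it then becomes my main evidence about transduction.

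If m is around one, I'll call it consistent with depletion control. I won't claim constant affinity, because a proportional dipole term would be absorbed into m. If m is far smaller, or φ stalls while R keeps dropping, band bending alone probably isn't enough. Charge entering subsurface states is one possibility and an affinity change is another. I'd want the probe's noise floor and some spectroscopy before choosing.

Last comes the table. Band bending is m_ref·kT·ln(R/R_air), and Δχ is Δφ minus that. Single values require an independently validated m_ref and an unchanged bulk. Elsewhere I'll list ranges over plausible slopes, since underestimating m_ref by a third of a unit would invent an affinity decrease of about 40 meV per decade of resistance drop.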